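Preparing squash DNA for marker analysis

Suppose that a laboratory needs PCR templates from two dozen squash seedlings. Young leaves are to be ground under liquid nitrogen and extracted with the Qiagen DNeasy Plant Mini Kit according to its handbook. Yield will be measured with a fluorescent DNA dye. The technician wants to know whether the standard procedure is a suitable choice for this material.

The best lysis temperature for a leaf depends partly on the kit. With Norgen's CTAB-based Plant/Fungi kit, 10 minutes at about 25°C instead of 65°C roughly triples the DNA from young squash leaves, and raises melon, watermelon and tomato yields by about half. This laboratory, however, is using the SDS-based DNeasy kit. The evidence for that kit is sparse, but it suggests that omitting heat may halve squash yield. The technician should follow the handbook and lyse at 65°C.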